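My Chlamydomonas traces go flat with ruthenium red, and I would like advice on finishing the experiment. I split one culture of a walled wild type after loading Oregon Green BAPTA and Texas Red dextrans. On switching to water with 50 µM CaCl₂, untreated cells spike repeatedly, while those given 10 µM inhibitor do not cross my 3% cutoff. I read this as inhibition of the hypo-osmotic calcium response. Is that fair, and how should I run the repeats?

Your reading is fair. Flat traces become misleading when the cells are wall-deficient, because such strains can fail to spike on dilution without any drug. Both of your samples come from one walled culture, and its untreated half responds, so strain choice cannot explain the difference. Continue with an ordinary treated-versus-control design.

1. Grow independent cultures of the same strain. Load both dextrans biolistically, allow two hours for recovery, and confirm that the cells are motile before dividing each batch.
2. Let the cells attach, then perfuse at 3 ml/min with 5 mM HEPES, pH 7.4, 1 mM KCl and about 300 µM free Ca²⁺. Keep to that calcium level, because 10 mM provokes spontaneous spikes.
3. Give one half 10 µM ruthenium red in both the buffer and the shock solution. Handle the other half identically without the drug, and alternate which goes first.
4. Record both colours at 3-5 frames per second. Collect a resting stretch, change quickly to your water and CaCl₂ solution, and continue for at least a minute.
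5. Divide green by red for each cell body, leaving out the flagella, which spike independently. Apply a Savitzky-Golay filter with window 5 and order 2, and fit the baseline by asymmetric least squares.
6. Score an event when the ratio exceeds 1.03 times baseline for at least two successive frames. Apply the same rule to the resting stretches to estimate false positives.
7. Confirm that each day's controls behave normally. Responders should give around four spikes in the first minute, each about two seconds long.
8. Report responders and totals for each culture and treatment. If none of n treated cells responds, give an approximate 95% upper limit of 3/n.

If the repeats agree, conclude that ruthenium red inhibits the response, as is expected at this concentration.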